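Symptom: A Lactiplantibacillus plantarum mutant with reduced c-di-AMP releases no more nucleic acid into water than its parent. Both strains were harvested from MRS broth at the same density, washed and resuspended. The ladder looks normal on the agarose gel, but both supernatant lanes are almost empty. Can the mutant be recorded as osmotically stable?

Not yet, because the last growth medium can hide fragility even after washing. In low-c-di-AMP Lactococcus lactis, rich or salted broth protects cells, whereas unsalted glucose-yeast extract broth exposes the defect. Keep MRS for starters. Dilute both strains 1:100 into broth containing 13.3 g glucose, 13.3 g yeast extract and 10 mL of 0.1 M K2HPO4 per liter, grow to OD600 0.5, and repeat the shock. Add NaCl (0.05-0.2 M) only to separate rescue controls. Your species may behave differently, so first compare this broth with MRS side by side.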